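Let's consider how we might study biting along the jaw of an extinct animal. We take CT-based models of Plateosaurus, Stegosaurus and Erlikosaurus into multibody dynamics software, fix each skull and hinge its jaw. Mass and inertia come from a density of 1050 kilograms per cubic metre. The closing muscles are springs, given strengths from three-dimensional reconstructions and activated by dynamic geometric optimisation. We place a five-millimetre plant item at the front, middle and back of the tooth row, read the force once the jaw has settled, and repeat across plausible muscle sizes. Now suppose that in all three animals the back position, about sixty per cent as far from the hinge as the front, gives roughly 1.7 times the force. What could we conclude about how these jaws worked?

We could conclude that all three jaws, as modelled, work as simple levers, with the strongest bite at the back. The muscles supply a turning moment about the hinge, and bite force is that moment divided by the distance to the food. At sixty per cent of the distance, we expect 1/0.6, or about 1.7 times the force, just as we find.

We might wonder whether the software's treatment of motion, contact or activation has shaped this result. To do so, it would have to affect the bite positions differently. But we read the force after the jaw settles, when inertia no longer contributes and the contact force simply balances the muscles. So small an item changes the gape only slightly between positions, and any shared error in muscle strength cancels from the ratio. Indeed, we have just obtained the same answer by a static calculation.

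Each animal could therefore gain about seventy per cent more force by moving food backwards, while the front teeth offered wider opening and faster closure for cropping.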